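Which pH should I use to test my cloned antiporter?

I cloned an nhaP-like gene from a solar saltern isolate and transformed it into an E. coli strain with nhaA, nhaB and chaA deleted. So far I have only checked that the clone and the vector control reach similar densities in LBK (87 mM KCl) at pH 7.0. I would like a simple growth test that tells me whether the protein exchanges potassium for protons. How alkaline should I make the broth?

Extra potassium protects this strain against alkali whether or not it carries your gene. In LBK, expect the vector control to grow at pH 8.0. It fails around 8.5, but a real positive may fail with it. So drop the KCl and use pH 8.0.

For one litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, and titrate with Tris base. Avoid NaCl, NaOH and KOH too. The nutrients bring enough potassium for rescue.

Grow starters without KCl at pH 7.0 to OD600 1.0, dilute 1:100, and give them a full 24 hours at 37 °C.

Growth means a provisional yes if a known K⁺/H⁺ antiporter also rescues, the vector and a Na⁺(Li⁺)-only antiporter do not, and everything grows at pH 7.0. The recipe is not widely validated, so if your controls misbehave, find the mildest pH between 7.5 and 8.5 that separates them.

Confirm a yes by acridine orange dequenching in everted vesicles. Repeat a no with 87 mM KCl, in case affinity is low.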